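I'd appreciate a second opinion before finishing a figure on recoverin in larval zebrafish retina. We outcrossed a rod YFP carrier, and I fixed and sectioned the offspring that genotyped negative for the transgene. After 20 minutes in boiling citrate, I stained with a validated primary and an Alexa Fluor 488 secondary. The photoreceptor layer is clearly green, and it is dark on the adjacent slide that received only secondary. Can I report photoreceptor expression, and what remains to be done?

A green image records every fluorophore that emits in that channel, including any reporter left after processing. In fish carrying rod YFP, the protein can stay bright through boiling citrate and borohydride bleaching, and can pass for an Alexa Fluor 488 stain. Your larvae did not inherit the transgene, so they have no YFP to survive. You can report photoreceptor expression from the images you have.

Finish the figure in the ordinary way. Confirm that the stained and secondary-only slides were captured at the same exposure, and display them with identical contrast settings. Check that the pattern holds across several larvae. In the legend, give the genotype and cite the antibody validation. There is no reason to change dyes or add a bleaching step.

The question would only arise if you went on to stain the carriers. Reports of reporter survival differ from lab to lab, so you would then compare unstained carrier sections before and after boiling, and detect recoverin in far-red unless the YFP had faded to background.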